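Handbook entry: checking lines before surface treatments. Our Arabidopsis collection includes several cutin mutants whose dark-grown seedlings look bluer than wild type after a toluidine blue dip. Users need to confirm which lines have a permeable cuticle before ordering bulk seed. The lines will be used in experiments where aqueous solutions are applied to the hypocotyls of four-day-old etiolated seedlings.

Dye uptake reports the state of the barrier at the age when it is tested. This causes trouble when seedlings are used to judge the cuticle made in the seed, a question that requires fully expanded, immature embryos. Here the treatments go onto four-day-old seedlings, so the ordinary seedling assay is the right one.

1. Sow and stratify mutants alongside wild type, so that all share the same conditions.
2. Give six hours of light to promote germination, then four days of darkness to match the treatment age.
3. Flood plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20. Equal exposure keeps lines comparable.
4. Rinse gently, because wounds admit dye.
5. Photograph many seedlings and compare hypocotyl staining with wild type, since that is the surface you will treat.
6. Accept consistently bluer lines as permeable, as the time when the weakness arose does not affect this choice. Confirm uptake of your own compound separately, because the stain represents only one hydrophilic molecule.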